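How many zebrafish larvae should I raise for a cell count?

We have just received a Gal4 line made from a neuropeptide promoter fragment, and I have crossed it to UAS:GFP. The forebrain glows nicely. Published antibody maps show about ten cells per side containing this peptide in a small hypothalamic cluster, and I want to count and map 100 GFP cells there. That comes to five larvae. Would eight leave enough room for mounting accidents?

Ten per side is your optimistic scenario. A driver may reproduce only part of a gene's regulation, so a bright forebrain promises little about the hypothalamus. In flies, for instance, an sNPF-GAL4 line can light up the mushroom bodies while missing clock neurons that contain sNPF. The peptide map predicts four s-LNvs and two LNds per hemisphere, but you should expect about zero in females and under 0.5 of each in males, even with a strong, antibody-stained reporter. Those estimates are thinly supported and specific to that line, so your fish need their own counts.

Stain a few larvae carrying your exact driver and reporter. Find the cluster with the peptide antibody, then score GFP within those cells. The forebrain confirms that the cross and GFP detection worked.

Next, raise about k/(2rf) larvae, where k is the number of cells wanted, r is positives per side and f is the fraction of sides you can count. If r were 1 and f were 0.8, you would need about 63. If r is near zero, change drivers.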